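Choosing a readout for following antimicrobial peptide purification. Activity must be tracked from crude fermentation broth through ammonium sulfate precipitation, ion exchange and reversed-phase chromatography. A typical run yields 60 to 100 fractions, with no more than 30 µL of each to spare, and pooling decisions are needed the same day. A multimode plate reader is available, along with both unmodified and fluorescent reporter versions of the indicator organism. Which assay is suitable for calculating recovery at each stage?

I'd use the fluorescent reporter in a microplate assay, calculating recovery from dilution series. This assumes a rapid membrane damage reporter such as pHluorin and a peptide that triggers it, so check first with crude supernatant adjusted to the assay pH. You then get results within an hour from a few microliters.

To locate activity, dilute 5 µL of each fraction to 50 µL in assay buffer, add 50 µL of washed cells at an OD600 of about 3, and read after 30 minutes. For pHluorin, use the 400/480 nm excitation ratio with emission at 520 nm. Strong fractions will saturate the response, so use another 10 µL for twofold dilutions across each peak before pooling.

For recovery, titrate the starting broth and each stage's pool in duplicate over eight to twelve twofold dilutions. Define one unit as the amount giving a half-maximal response in the well, and multiply units per mL by pool volume. Recovery is that total divided by the starting total. Run a frozen aliquot of starting material on every plate to correct for variation between cell batches, and measure protein if you also want specific activity.

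Salt, acetonitrile and TFA can all distort the signal, so include matching buffer blanks alongside untreated and fully permeabilized cells. Desalt or evaporate samples if those blanks respond. Acidic, lactate-rich broth can erase pHluorin's two peaks even when mixed 1:1 with buffer, so bring broth samples to the assay pH and trust the ratio only if a third reading at 440 nm lies below the mean of the other two. Use low-binding plastics, and keep every supernatant, flow-through and wash until you've accounted for the activity. If it vanishes after a column, try recombining fractions, since some bacteriocins need two peptides.

Broth microdilution with the unmodified strain is better if the peptide doesn't trigger the reporter, and a fast grower can give a reading in six to eight hours. Spotting 5 to 10 µL of each dilution on a lawn tolerates solvent better, but takes overnight and only resolves twofold differences. Use either on the starting material and final pool to confirm that the reporter signal tracks growth inhibition.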